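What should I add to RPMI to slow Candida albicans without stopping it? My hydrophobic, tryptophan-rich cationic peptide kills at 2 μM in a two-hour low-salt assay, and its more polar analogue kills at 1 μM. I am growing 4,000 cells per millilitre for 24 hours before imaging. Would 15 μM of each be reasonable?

A shared 15 μM could stop the tryptophan-rich peptide's culture entirely. Fewer cells and longer exposure can cancel a tolerant peptide's salt penalty, so even 2 μM might block growth. A salt-sensitive analogue can need around thirty times its buffer value.

Try 0.5 to 1 μM for the tryptophan-rich peptide and 8 to 15 μM for the other. These are thinly supported guesses, so preferably titrate each under your conditions and use a quarter to half the concentration reducing XTT signal by 90%. Confirm reduced but substantial growth and mostly intact membranes.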